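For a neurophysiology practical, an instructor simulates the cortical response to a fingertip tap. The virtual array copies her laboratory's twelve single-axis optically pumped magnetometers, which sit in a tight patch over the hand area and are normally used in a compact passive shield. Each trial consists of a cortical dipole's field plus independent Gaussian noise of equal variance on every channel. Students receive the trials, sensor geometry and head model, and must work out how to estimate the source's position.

Begin with how a measurement arises. For n sensors, write

b = ls + Nh + e.

Here l is the source's lead field, s is its strength, N is the n × 3 matrix of unit sensor orientations, h is a uniform interfering field, and e is independent sensor noise with standard deviation σ.

In a real passive shield, Nh can dominate even after reference regression. Homogeneous field correction removes it with M = I − N pinv(N). Since MN = 0,

Mb = Mls + Me.

Over a small patch, l partly resembles a uniform field, so perhaps half the amplitude disappears. That can be a good trade when h is large.

These trials, however, contain only a dipole and independent noise, so h = 0. The best linear detector of the source has a signal-to-noise ratio of |s|‖l‖/σ before projection and |s|‖Ml‖/σ afterwards. An orthogonal projection cannot lengthen a vector, so the second value cannot exceed the first. The students should use the standard estimate, which follows in five steps.

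1. Average the K trials to obtain y. Its noise covariance is C = (σ²/K)I, with σ estimated from single-trial baselines.
2. Compute the lead field L for all candidate cortical locations, retaining all twelve sensor dimensions.
3. Seek currents j that fit the data while remaining small, by minimising (y − Lj)ᵀC⁻¹(y − Lj) + λ‖j‖², where λ sets the regularisation.
4. Set the derivative to zero and rearrange to obtain j = Lᵀ(LLᵀ + λC)⁻¹y. Evaluate this at the response peak.
5. Locate the maximum and check it against the lead field norm at each location, since estimates are unreliable where that norm is small.

With real recordings from the shield, the students could no longer assume h = 0, and should compare signal-to-noise ratios with and without the projection.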